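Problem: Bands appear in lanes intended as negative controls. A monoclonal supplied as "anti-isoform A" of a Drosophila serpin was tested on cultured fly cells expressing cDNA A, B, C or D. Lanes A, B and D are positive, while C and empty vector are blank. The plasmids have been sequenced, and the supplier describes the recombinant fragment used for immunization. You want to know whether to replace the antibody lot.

Compare the four translated inserts with the complete immunizing fragment before ordering anything. "Anti-isoform A" may record only where the immunogen came from, so reading it as a promise of exclusivity predicts too few bands. Another lot of the same clone will bind the same site.

Match the supplier's names to current database entries and merge identical proteins. Transcripts differing only in untranslated regions receive separate protein names, so B could simply be A. Then mark which portions of the fragment each remaining protein contains. D might share the beginning of A's variable tail. Anything containing the whole fragment should react, and anything containing a portion might.

Before drawing conclusions from C, establish that it was made. Run individually expressed, tagged versions and the vector control, probing simultaneously with the monoclonal and a different-species tag antibody in two colors. Overlap means recognition, while tag alone marks a real negative. Sequence common to all positives and absent from real negatives probably holds the epitope. Verify that by deletion, since folding or modification can mislead this inference.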